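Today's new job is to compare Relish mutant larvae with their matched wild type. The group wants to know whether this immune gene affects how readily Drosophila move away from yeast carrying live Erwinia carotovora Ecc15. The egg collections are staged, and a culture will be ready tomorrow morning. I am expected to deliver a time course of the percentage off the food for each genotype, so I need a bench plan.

The usual arena would be plain agar, chosen because it adds nothing, and that is exactly its flaw here. Cells from an overnight culture are in stationary phase and seem to require fresh nutrients before they repel larvae. Being mixed with yeast does not suffice. Even my wild type would stay, and I might wrongly decide that Relish is irrelevant.

So I will begin by making Lennox plates, with 10 g tryptone, 5 g yeast extract, 5 g NaCl and 15 g agar in each liter.

Tomorrow I will bring the bacteria to OD600 200 in PBS and work 100 µL into 0.5 g of baker's yeast. Multiplying OD by suspension volume and dividing by yeast volume gives a nominal density of 200 × 100 ÷ 500 = 40. I should expect fast departure at 20–40 and slower departure at 5–10, so I will try that range on wild type and settle on a reproducible dose.

Each plate gets 100 µL of paste, which must then rest on the LB before larvae arrive. I will use 30 minutes at room temperature, a workable interval rather than a proven minimum. Then I will add 40 or more rinsed second instars, keep them in darkness, and record the number off the food divided by the total every 15 minutes for at least 2.5 hours. I need three plates per condition in each of three independent runs.

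Both genotypes also get clean yeast, heat-killed Ecc15 and harmless E. coli on LB, with bacteria at equal density. Larvae should remain on these. The metabolic account is an inference, and the cue is unknown, so I will check the plate's contribution by putting the same live paste on agarose alongside. Neither tight replicates nor viable counts would prove a cue was present. I will judge the mutant once wild type clearly leaves live Ecc15 on LB.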